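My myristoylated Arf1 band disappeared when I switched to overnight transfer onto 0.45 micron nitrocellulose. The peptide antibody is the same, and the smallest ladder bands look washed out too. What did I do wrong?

You most likely drove Arf1 straight through the membrane. It is only about 20 kDa, and 0.45 micron nitrocellulose retains small proteins poorly during long transfers. The washed out small markers point the same way, so I wouldn't suspect the antibody.

For the next blot, I would change these things:

- Use a 0.2 micron membrane. Nitrocellulose is fine, although PVDF generally retains small proteins better. Wet PVDF in methanol first.
- Shorten the transfer. Go back to your previous conditions, or use 100 V for 45 to 60 minutes in a cold tank. Semi-dry transfer at 15 V for 20 to 30 minutes also suits this size.
- Use fresh buffer containing 25 mM Tris, 192 mM glycine and 20% methanol, without SDS. Methanol helps binding, whereas SDS encourages proteins to pass through. Soak the gel in it for about 10 minutes first.
- If you need to transfer overnight, start at about 15 to 20 V in the cold room, still with the 0.2 micron membrane.

To confirm the cause, stack a second membrane behind the first and probe both, including a sample that worked before. Arf1 or small markers on the back sheet mean you are still transferring too hard or too long. Ladder dye on the filter paper behind the membrane tells you the same thing. You can also stain the failed blot with Ponceau now, although blocking will raise the background. Good large bands with an empty lower region would fit.

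If the small markers return but Arf1 stays weak, stain the gel after transfer to check that you haven't cut the time too far. If transfer looks good, the protein may be washing off, so let the membrane dry completely before blocking, rewetting PVDF in methanol afterwards. Then try fresh antibody dilutions against your positive control. A 15% or 4 to 20% gel will also keep Arf1 sharp and clear of the dye front.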